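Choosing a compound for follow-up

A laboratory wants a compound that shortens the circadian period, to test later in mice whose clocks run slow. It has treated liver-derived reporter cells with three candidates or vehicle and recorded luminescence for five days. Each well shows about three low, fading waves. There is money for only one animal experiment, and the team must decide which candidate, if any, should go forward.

The usual approach ranks candidates with one period estimator, but in weak rhythms another estimator can give a significant effect of the opposite sign. Before ranking, estimate each well's period from a damped cosine fit and from the mean intervals between peaks, troughs, rising mean-crossings and falling mean-crossings. Compare each candidate with vehicle separately under all five, since averaging hides contradictions. Favor candidates that shorten the period under every estimator. If significant effects oppose each other, that candidate's effect is unresolved, and it needs longer recordings or a second reporter before it justifies using animals.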